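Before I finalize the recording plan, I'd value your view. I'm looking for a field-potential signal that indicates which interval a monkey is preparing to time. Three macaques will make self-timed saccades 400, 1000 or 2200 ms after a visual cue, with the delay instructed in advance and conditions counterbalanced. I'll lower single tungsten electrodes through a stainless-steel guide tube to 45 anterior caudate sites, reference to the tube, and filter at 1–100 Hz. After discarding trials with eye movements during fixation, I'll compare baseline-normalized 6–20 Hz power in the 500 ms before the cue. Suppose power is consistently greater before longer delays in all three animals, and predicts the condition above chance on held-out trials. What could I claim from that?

The main question is where the signal arises. A guide-tube reference admits activity conducted from cortex or thalamus and also picks up tissue around the tube. Since striatal neurons lack the aligned geometry that produces large fields, that contribution could be substantial. It would matter for a claim that the caudate generates the rhythm. The stated aim, however, is a signal indicating the prepared interval, and a conducted neural signal would serve that aim too. Localization would require local bipolar recordings or similar evidence.

Movement or elapsed time could also masquerade as preparation, but the analysis window precedes the cue, before the intervals diverge and at least 400 ms or so before the saccade. Trials with fixation eye movements are discarded, and conditions are counterbalanced. Residual artefacts would have to track the instruction consistently in three animals, which is unlikely.

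The result would therefore support the claim that pre-cue 6–20 Hz power, recorded at anterior caudate sites against the guide tube, increases with the instructed delay and carries trial-level information about the upcoming interval. The plan is adequate for that purpose. It would not establish a caudate generator, a causal role in timing, or a duration code distinct from the accompanying state of readiness.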